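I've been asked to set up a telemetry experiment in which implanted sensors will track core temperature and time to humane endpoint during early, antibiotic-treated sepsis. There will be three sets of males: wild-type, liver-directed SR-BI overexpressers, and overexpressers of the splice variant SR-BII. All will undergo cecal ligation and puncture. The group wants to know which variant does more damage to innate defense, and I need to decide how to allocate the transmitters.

Most people would make three groups and rank the curves. But better recording won't tell me why a mouse declines. SR-BI males have almost empty adrenal lipid stores and an inadequate corticosterone response, even with hardly any transgene expression in the gland.

So I need six groups, with steroids and vehicle for every genotype. At the end of surgery I'll give subcutaneous 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg, in 20 mL/kg saline with 3% dimethyl sulfoxide, followed by four daily half doses. I can't assume wild-type mice tolerate that, and sicker controls would shrink the gap too. Each genotype gets judged against its own vehicle traces.

I'll also compare 24-hour serum corticosterone with wild-type, keeping the sampling hour fixed. SR-BII mice lose much of their adrenal lipid and die just as often, yet show no clear hormone deficit or steroid rescue. If both are absent in ours, I'll pursue non-adrenal mechanisms for that line. The first transmitters go to a small six-group pilot.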